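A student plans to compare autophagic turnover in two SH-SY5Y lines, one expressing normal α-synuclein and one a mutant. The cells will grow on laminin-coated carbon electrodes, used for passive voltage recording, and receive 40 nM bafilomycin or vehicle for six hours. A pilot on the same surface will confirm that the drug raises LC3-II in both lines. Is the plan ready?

A pilot is being asked to vouch for an inhibitor in a later experiment. That becomes risky when the experiment adds a treatment that the pilot lacked, since the block may behave differently under it. With electrodes present, the treatment to look for is stimulation, which can return LC3-II nearly to vehicle levels despite bafilomycin, for unknown reasons. Continued protein loss then cannot be called autophagy-independent.

That problem requires stimulation to be delivered, however, and these electrodes only record. The pilot already reproduces what the experimental cells will experience, so the plan is ready. Confirm the rise in each line, run vehicle and bafilomycin dishes side by side, and harvest at six hours. Normalize LC3-II to a loading control, and compare the drug-minus-vehicle differences between lines.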